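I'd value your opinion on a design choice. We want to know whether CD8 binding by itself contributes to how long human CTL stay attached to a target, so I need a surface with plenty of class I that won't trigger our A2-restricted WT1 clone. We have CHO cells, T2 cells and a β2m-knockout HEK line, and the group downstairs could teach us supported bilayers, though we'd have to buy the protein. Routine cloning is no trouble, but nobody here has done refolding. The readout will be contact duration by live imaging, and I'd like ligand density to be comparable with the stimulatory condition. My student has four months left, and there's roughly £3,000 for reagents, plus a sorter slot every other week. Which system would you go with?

I'd use CHO cells expressing an HLA-A2 single-chain trimer with an irrelevant peptide. They image well, need no refolding and fit your budget.

Make a WT1 trimer, an irrelevant one such as HIV Gag, and the irrelevant one with D227K/T228A to abolish CD8 binding. Comparing the last two answers your question, with parental CHO as the baseline. Sort stable pools for matched staining with BB7.2, which binds away from those mutations. Allow six to eight weeks, including two sorts.

Meanwhile, use transient transfections to check that only the WT1 trimer activates the clone, and to pilot imaging at 37°C every 10 to 20 seconds for 30 to 60 minutes. CD8 binding is weak, so expect a small effect and score blind. If contacts are too brief to measure, add human ICAM-1 equally to all lines.

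If you later suspect weak TCR recognition of the Gag trimer, try adding V152E to its heavy chain, which can abolish recognition while sparing CD8 function. It may not work for every TCR, so first check that it silences the WT1 trimer.

Your knockout HEK cells are the fallback, since trimers bring their own β2m and HEK supplies some human adhesion ligands. Peptide-pulsed T2 cells make a quick pilot, but isolating CD8 binding would rely on antibodies, which can themselves alter signalling. Bilayers give the best density control, but custom mutant protein and training would stretch both your money and your student's time.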